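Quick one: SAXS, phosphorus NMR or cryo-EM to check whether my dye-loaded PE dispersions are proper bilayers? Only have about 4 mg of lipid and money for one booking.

Book SAXS. The main risk with PE is that it forms an inverted hexagonal phase instead of bilayers, and SAXS distinguishes these directly with a milligram or two. Phosphorus NMR usually wants tens of milligrams for a good lineshape, and small vesicles give an ambiguous isotropic peak.

I'd prepare about 1.5 mg with dye and 1.5 mg without, keeping the rest in reserve. Hydrate each in about 30 µL of your actual buffer, freeze and thaw five times, and spin gently into sealed capillaries. If the dye is water soluble, keep its concentration as in your experiments. Ask for a q range of roughly 0.02 to 0.5 per ångström and run a buffer blank. Measure at your working temperature first, then warm in steps if time allows, since the transition can be slow to reverse.

Peak positions in the ratio 1:2:3 mean stacked bilayers, while 1:√3:2 means hexagonal, so the √3 peak is the one to look for. Other sharp peaks at low angles suggest a cubic phase or dye crystals. A broad hump alone is consistent with unstacked bilayers, though it is weaker evidence.

Choose cryo-EM instead if your samples are dilute, extruded or sonicated, and you need to know whether those particular particles are closed, single-walled vesicles. It is also the better choice for DOPE/DOTAP with around 5 mol% aromatic dye, which is lamellar in the cold but can develop connections between bilayers by room temperature that bulk methods may miss. A few microlitres per grid at 1 to 3 mg/mL is enough, but large aggregates tend to be missed, so it can flatter a mixed sample.

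Before spending the booking, check which PE you have. Pure DOPE is normally hexagonal at room temperature and neutral pH, whereas POPE stays lamellar to about 70 °C. Also put a little hydrated lipid between crossed polarizers: Maltese crosses suggest multilamellar vesicles, while stubborn clumps with angular textures suggest hexagonal phase. If you see the latter and can change the recipe, try adding 30 to 50 mol% PC before you go.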